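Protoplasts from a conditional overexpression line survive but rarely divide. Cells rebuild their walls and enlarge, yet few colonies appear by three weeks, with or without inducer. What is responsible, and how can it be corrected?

My best bet is the culture conditions, particularly low plating density or an unsuitable auxin and cytokinin balance. Both can leave cells rebuilding walls and expanding without dividing. Leaky expression or an insertion effect could also act regardless of inducer, so first culture the parent and, ideally, a second line alongside, with and without induction.

If the parent also stalls, compare densities of about 50,000, 100,000 and 300,000 cells per mL in a medium established for your species. Use fresh hormone stocks and try each hormone threefold above and below the standard level. Embedding in thin alginate layers often helps and makes medium changes easy. Start from young tissue, keep digestion short and culture in darkness initially. Once divisions begin, lower the osmoticum gradually with weekly feeds, since keeping it high restricts colony growth. Feeder cells or a more responsive accession are the fallback.

If the parent divides normally, measure transgene expression in uninduced protoplasts, because a line that is tight in leaves may leak after isolation. Arrest that tracks basal expression across lines calls for a tighter line or another induction system. Failure in just one line without leakage suggests its insertion or background, so replace it.

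Score first divisions at days five to ten to get an earlier answer, and once controls work, try delaying induction. If the gene should promote division, inducing just before the first divisions may work better than at plating, so test both. Include a low dose, since too much expression can cancel a benefit, and compare with the identically treated parent at every dose, including zero.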